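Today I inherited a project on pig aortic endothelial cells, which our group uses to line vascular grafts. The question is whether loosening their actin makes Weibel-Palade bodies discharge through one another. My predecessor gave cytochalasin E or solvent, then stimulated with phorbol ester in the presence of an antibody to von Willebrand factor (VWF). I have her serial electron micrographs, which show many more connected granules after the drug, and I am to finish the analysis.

What bothers me is that the antibody was there while the cells secreted. In human endothelium, cytochalasin by itself keeps fused granules open for minutes but leaves cumulative events at around a tenth. Antibody by itself adds little, so her solvent control would look innocent. Together they can push the figure towards half. The likely reason is that retained VWF stalls clathrin-mediated retrieval and leaves fusion machinery on the granule, although that accumulation has not been shown directly.

I therefore need four groups: solvent and drug, each stimulated with and without antibody. I will fix them, leave them unpermeabilised, and label exposed VWF with antibody and 10 nm gold. Following each fused granule through the sections, I will record whether its membrane clearly touches another granule, remembering that contact only suggests fusion.

Drug minus solvent without antibody answers our question. Subtracting that from the same difference with antibody gives the interaction. The human figures rest on thin evidence and may not transfer to pigs, so these four groups must decide. If the increase survives without antibody, this artefact does not explain it.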